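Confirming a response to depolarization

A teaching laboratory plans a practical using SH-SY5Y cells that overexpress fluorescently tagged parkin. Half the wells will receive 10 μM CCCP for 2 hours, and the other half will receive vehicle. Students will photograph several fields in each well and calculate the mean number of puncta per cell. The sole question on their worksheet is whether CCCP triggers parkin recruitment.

Puncta number is a suitable readout for this exercise. Its weakness in SH-SY5Y cells concerns partial inhibition, which it can overlook even when punctum intensity and total area reveal it. The practical, however, compares only depolarized and untreated cells, and counts do separate those two conditions.

Students should use one counting rule throughout, include cells without puncta as zeros, and average within each well before comparing the groups. A consistent rise in the CCCP wells should be read as parkin recruitment.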